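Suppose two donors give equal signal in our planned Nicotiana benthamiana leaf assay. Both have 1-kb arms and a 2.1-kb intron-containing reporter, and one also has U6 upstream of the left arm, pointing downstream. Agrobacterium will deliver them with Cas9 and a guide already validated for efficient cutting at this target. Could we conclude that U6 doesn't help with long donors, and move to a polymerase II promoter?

Poor cutting would be most people's first suspect, but your validated guide takes care of that.

The difficulty is that your conclusion covers a component in general, while your experiment covers one way of installing it. If an effect varies with layout, a negative result reaches no further than the layout tested, however reproducible it is.

Yours is the left-end, forward layout, in which U6 can give no benefit. Early termination would make a persuasive story, except that U6 can lift knock-in about fourfold with a 2-kb insert when it reads backward from the right end. You'd be changing polymerase on the strength of an explanation you hadn't tested. Why the ends differ is unknown: position and direction haven't been separated, and the comparison comes from only one locus.

Report a tie as "no improvement from forward U6 outside the left arm at this target". Before switching promoter class, or dropping the promoter and risking no stable lines, move U6 outside the right arm, antisense to the insert. Keep it within the guide sites that release the donor. Assay this beside both existing donors, with matched nuclease and guides, at two days in at least three independent experiments. Divide by the promoterless activity and take the best design forward.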